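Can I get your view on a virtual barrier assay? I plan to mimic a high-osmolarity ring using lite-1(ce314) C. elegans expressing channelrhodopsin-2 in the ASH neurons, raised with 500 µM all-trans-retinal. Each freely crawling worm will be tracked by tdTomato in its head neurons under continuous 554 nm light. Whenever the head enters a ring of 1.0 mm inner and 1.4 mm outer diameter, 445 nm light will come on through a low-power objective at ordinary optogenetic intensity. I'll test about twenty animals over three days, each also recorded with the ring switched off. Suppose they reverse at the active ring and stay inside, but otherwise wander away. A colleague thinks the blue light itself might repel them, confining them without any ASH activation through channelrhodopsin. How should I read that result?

You can reasonably read that result as confinement by channelrhodopsin-driven activation of ASH. Your virtual barrier is working.

Your colleague's concern would carry weight in wild-type worms, which do reverse away from blue light. That response depends largely on the photoreceptor LITE-1, however, and ce314 is a strong loss-of-function allele that removes most of it. For light alone to confine your animals, the small remaining sensitivity would have to trigger prompt reversals on nearly every encounter with the ring. That is very unlikely at ordinary optogenetic intensity. Heating is also a poor explanation, since worms and agar absorb little at 445 nm and each exposure lasts only until the head withdraws.

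By contrast, ASH is the main sensory neuron pair for osmotic avoidance, and stimulating it through channelrhodopsin in retinal-fed animals readily produces the reversals you describe. The 554 nm tracking light barely excites channelrhodopsin-2 and is present in both conditions. The ring-off recordings show that the same animals leave the area when unstimulated, and about twenty paired comparisons over three days should be ample for such a clear effect.

Siblings raised without retinal are the customary way to demonstrate channelrhodopsin dependence for your colleague, and I would expect them to cross the lit ring freely. Report reversals per ring encounter and time spent inside, comparing ring on with ring off for each worm.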